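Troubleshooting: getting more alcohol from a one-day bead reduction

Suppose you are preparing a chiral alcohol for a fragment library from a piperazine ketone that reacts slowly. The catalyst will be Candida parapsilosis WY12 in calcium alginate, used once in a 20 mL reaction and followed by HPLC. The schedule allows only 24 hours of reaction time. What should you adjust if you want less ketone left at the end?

Change the gelling salt to zinc chloride. Keeping calcium because it seems kinder to cells sacrifices roughly 10–30 percentage points of one-day conversion. This holds for WY12 with a narrow selection of slow piperazine ketones under the conditions below, and the reason remains unknown.

Prepare and use the beads as follows.

1. Heat 40 mL water to 50 °C, stir in 0.8 g sodium alginate for one hour, and cool.
2. Blend in 4.0 g freeze-dried cells suspended in 20 mL water, and keep stirring for one more hour.
3. Form 1.5–2.0 mm beads by dripping into chilled 2% w/v zinc chloride.
4. Let them harden for 12 hours. They outperform calcium beads even after this long in zinc.
5. Wash three times, each with 100 mL of 50 mM Tris, pH 7.5, and collect all zinc-bearing liquid for disposal.
6. Transfer 6 g of fresh wet beads to 20 mL of 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol. Shake at 30 °C for 24 hours and assay.

If your strain, ketone class, loading or cofactor recycling differs, cast zinc and calcium beads from the same slurry. Compare them in triplicate on your actual ketone, holding cell mass and pH constant. Follow conversion at 2, 4, 8 and 24 hours and measure the final enantiomeric excess. Take zinc only if it leads by more than the replicates vary and selectivity is equal.

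If neither batch converts, give both an easy ketone. This reveals whether they are active, but cannot rank them for a slow substrate. Remake inactive beads, and move to another catalyst if both are active.

Reserve calcium for easy ketones, tight wastewater limits on zinc, or prolonged recycling on a substrate it converts well, since zinc beads fade sooner. For this single slow reduction, gel with zinc.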